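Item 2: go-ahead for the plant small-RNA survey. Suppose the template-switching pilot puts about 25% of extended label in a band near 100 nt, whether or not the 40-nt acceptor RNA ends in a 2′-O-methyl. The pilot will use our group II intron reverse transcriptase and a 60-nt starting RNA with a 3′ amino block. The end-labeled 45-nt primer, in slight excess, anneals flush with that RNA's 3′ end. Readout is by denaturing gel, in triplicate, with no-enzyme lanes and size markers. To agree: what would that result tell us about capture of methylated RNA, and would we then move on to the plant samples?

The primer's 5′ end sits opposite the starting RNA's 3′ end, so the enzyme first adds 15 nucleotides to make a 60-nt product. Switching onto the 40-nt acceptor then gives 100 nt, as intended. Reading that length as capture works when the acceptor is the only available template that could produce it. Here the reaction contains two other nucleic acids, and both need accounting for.

Leftover primer could initiate at the end of the 60-nt RNA and reach about 105 nt without switching. The starting RNA could also be copied a second time, giving 120 nt from its end or about 100 nt from an internal site. Its amino block stops it acting as a primer, but does it stop it acting as a template?

That takes an experiment to answer. The experimental evidence, though limited to one enzyme, is that jumps onto blocked RNA can occur, including internal ones, and can put products lacking acceptor in the expected band. Their share in our reaction is unknown. If it were large, both lanes could show 25% while methylated RNA was captured poorly, and the survey would underrepresent plant miRNAs.

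The gel alone would therefore not justify using the plant samples. Excise both bands and sequence about 100 independent molecules from each, with amplification that does not depend on the acceptor. Run a no-acceptor reaction as an approximate cross-check. Multiply each band's signal by its fraction of true acceptor switches, and start the survey only if the methylated RNA still gives a substantial yield close to the unmethylated one.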